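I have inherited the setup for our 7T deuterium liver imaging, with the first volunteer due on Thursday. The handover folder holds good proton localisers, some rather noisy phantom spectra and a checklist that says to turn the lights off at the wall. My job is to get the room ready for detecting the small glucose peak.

What does that wall switch actually disconnect? If the drivers stay live, they could pollute 46 MHz either way, and flipping it would reveal nothing. My baseline has to be breaker off.

I'll ask facilities to find the lighting breaker, perhaps in the technical room, and clear me to use it without disabling safety systems. Then I'll repeat receive-only phantom scans with lamps lit, switched off and isolated, keeping the door shut and settings identical. I can't predict the gain here. Unless the wall switch matches isolation for noise, Thursday's acquisition runs with the breaker off.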